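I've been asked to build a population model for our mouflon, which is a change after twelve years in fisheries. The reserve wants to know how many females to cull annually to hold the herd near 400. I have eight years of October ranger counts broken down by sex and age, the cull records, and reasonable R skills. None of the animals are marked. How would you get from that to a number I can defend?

I'd fit a Bayesian state-space model in JAGS or NIMBLE, much like a stage-structured stock assessment with culls as catch and counts as the index.

- Track lambs, yearlings and adults by sex, timing removals correctly around October.
- Estimate recruitment as lambs / (ewes + all yearlings), since rangers may record yearlings as ewes (look for too few yearlings given last year's lambs). Apply that ratio to the same October's modeled ewes plus yearlings of both sexes, or you'll underestimate lambs and the cull.
- Use published survival estimates as priors.
- Test predictions on the last two years, then simulate candidate culls and report each one's probability of keeping 350 to 450 animals over five years.

Your weak point is detection, which these data will barely identify. Rerun assuming rangers see 60%, 80% and 100%, and get an independent thermal drone or distance sampling estimate if possible.

As a cross-check, 200 females growing 15% annually without culling means removing about 30. Recommend a quota that updates after each count.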